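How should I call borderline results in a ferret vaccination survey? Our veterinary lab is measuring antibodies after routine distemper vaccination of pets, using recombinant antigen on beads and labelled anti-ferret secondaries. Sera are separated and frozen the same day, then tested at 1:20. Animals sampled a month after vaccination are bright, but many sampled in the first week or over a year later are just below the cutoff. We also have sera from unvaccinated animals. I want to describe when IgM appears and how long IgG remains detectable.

**Best answer:** Find out whether complement is hiding antibody before you call those samples. It survives prompt freezing and probably deposits on bead-bound antibody, blocking the secondary. In mouse serum, that can cost roughly two- to tenfold in signal. Bright samples remain positive, so they offer no reassurance. Extra dilution can restore abundant IgG but may never reveal weak IgM.

The evidence is narrow and laboratories disagree about the benefit of heating, so check it with your ferret sera and antigen.

1. Divide some early, peak, late and negative sera in two. Heat one portion, undiluted, at 56°C for 30 minutes. Do this only once, since extra heating may harm IgM.
2. Assay both portions together at 1:20, 1:40, 1:80 and 1:160, reading IgM and IgG separately.
3. Calculate heated divided by unheated median fluorescence. Ratios clearly above those of negatives point to interference, as does unheated signal that increases on dilution.
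4. Calculate the mean plus three standard deviations of about 25 negatives for every isotype, treatment and dilution. Heating can raise the cutoff by up to about half, so your old one could create false positives.
5. Verify that heated signals decline steadily with dilution and that antigen-free beads remain near background.
6. Pick the condition that best distinguishes weak positives from negatives, starting with heated serum at 1:20, and use it for the entire survey. Drop heating if it adds no separation or damages the antibody.

To probe the cause, add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. The signal should fall. Reheating should bring IgG back, although IgM may not recover. Heat may also change epitope accessibility, so complement need not explain the whole gain.

Report anything still below the cutoff as not detected under these conditions. A negative neutralization result would not overturn weak binding, because that test can be less sensitive.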